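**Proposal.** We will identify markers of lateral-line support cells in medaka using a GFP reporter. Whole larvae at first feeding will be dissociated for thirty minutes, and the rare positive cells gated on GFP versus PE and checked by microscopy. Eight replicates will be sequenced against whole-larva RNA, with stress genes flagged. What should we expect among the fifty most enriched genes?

**Review.** A single criterion is being asked to distinguish one population from everything else in an animal. Such criteria are seldom tested against all comers, and unrecognised matches are scored as the real thing. Microbiologists meet this when purchased mice already carry bacteria of the same sequence type as an administered strain, so that residents are counted as successful colonisers.

Your residents could be digestive cells, since feeding larvae have a working pancreas. In zebrafish larvae, its abundant, organ-exclusive enzyme transcripts can rank above both stress genes and authentic markers, despite the checks you propose. Autofluorescence or weak reporter activity is probably responsible. For medaka this is only a suspicion, but your top fifty could largely describe the wrong organ, with support-cell markers far below the cutoff.

Please add a pilot qPCR for elastase, trypsin and chymotrypsinogen, comparing sorted with whole-larva RNA. Also gate reporter-negative siblings, which should reveal autofluorescent events, and image transgenic viscera for faint GFP. If the enzymes are enriched, dissect away the viscera or require a second label. Replace the fixed cutoff with one guided by known markers, and confirm candidates by in situ hybridization in intact fish.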